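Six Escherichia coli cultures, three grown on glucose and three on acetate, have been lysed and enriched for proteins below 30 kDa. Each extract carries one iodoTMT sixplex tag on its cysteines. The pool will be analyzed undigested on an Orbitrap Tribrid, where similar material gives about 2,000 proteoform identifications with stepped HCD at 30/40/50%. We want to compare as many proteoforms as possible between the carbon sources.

A proteoform yields six measurements only if it is identified, carries a tag and releases detectable reporters in every channel. Multiplying these successive conditions gives

Q = N × f × c,

where N counts identifications, f is the fraction containing cysteine, and c is the fraction of those with all six reporters.

The sample largely sets f, at around 0.4 for bacteria. Collision energy governs c. Intact proteins give good sequence fragments at energies too low to release reporters efficiently, so stepped HCD leaves c near 0.25, however accurate the surviving ratios look. Thus Q ≈ 2,000 × 0.4 × 0.25 = 200.

Simply raising the energy would destroy the fragments that N depends on. It follows that each precursor needs two scans, CID at 25% normalized energy for sequence and HCD at 80% for reporters. Expect N to fall by about 30% while c rises to roughly 0.6, giving Q ≈ 1,400 × 0.4 × 0.6 ≈ 340.

These energies and fractions rest on limited evidence, so measure c in a pilot and recalculate.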